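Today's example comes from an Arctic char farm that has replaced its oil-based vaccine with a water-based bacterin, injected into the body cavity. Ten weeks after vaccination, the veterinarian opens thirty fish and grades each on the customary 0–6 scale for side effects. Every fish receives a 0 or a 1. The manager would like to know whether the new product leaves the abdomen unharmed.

Ask what those numbers measure. The Speilberg scale mainly grades adhesions, and pigment enters only at grades 5 and 6. Rainbow trout can develop pigment without adhesions, even after plain bacterin, so a spotted fish can score zero. The evidence is thin, and char may differ, so we have to look.

Keep the usual score, but give pigmentation and adhesions their own grades: 0 for none, 1 for single, 2 for moderate and 3 for extensive. Search the fat beneath the injection site. Note swelling before you cut, and fluid afterwards, because none of these grades captures either.

Then fix the injection site, anterior kidney, spleen, liver and heart, even from healthy-looking fish. Hematoxylin and eosin shows inflammation, and martius scarlet blue turns fibrin red.

Next time, sample around week three too, since reactions can fade. Include uninjected and buffer-injected char, because injection alone can leave pigment and unvaccinated fish can have fibrin. For now, tell the manager only that adhesions were absent or minimal at ten weeks.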